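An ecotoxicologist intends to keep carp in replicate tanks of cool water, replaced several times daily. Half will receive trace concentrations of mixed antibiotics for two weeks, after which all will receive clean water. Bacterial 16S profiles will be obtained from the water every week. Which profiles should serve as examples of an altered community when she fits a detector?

Each profile combines background drift, tank variation and a treatment effect that builds over as much as a fortnight, then mostly fades within a clean week. Dosing status cannot capture that changing size. Same-day controls share the drift, and their mutual distances measure tank variation. Hence, at equal read depth, excess divergence equals mean treated-to-control Bray–Curtis distance minus mean control-to-control distance. She should calculate this weekly in training tanks and try labelling by it, counting washout water with lingering taxon depletion as recovering. Her initial positives should be end-of-exposure samples with a confirmed excess.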